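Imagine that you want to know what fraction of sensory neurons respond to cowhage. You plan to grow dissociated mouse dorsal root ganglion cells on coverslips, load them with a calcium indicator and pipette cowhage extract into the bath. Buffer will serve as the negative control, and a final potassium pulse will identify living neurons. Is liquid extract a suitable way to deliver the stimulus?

Now, delivery matters a great deal in a person's forearm. Cowhage spicules widen vessels over about a square centimetre, whereas injected extract gives an axon-reflex flare some ten times larger. Anyone wanting injected itch without that flare should choose β-alanine or BAM8-22. But look at what we have here: cells on glass. A flare is an increase in blood flow, and a coverslip has no circulation to increase. So pipette the extract as planned, compare it with buffer, and report the responders as a fraction of the potassium-responsive neurons.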